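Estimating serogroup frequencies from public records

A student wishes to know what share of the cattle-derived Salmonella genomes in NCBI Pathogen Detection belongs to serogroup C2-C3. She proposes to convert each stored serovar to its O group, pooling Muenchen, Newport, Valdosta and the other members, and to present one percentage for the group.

Stored names need rechecking when an analysis depends on Muenchen specifically, since a fresh SeqSero2 run on assemblies gives a different serovar for some 5% of them, predominantly Valdosta. Those two serovars, however, differ in a flagellar antigen and share an O group. The student pools them, so moving a genome from one to the other changes neither her numerator nor her denominator. She should use the stored calls as planned and divide the C2-C3 count by the total number of cattle-derived genomes with an assigned group.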